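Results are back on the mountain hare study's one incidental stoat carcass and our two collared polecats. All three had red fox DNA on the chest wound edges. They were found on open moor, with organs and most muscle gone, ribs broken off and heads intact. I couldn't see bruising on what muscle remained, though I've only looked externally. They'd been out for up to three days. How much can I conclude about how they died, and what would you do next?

You can conclude that a fox probably fed on or mouthed them, but not that it killed them. Three days leaves plenty of time for scavenging, and absent bruising means little when most muscle is gone and the skin is still on. Fox predation is plausible, but foxes often leave mustelids they kill uneaten, so keep a raptor kill or another death followed by scavenging in play. Feeding eagles can also sever ribs, so check the ends for tooth marks.

Next I'd look inside the mouths, since an animal that bites a raptor may retain feathers. Photograph any and have them identified, as they could be from prey. This clue is tentative in mustelids, and an empty mouth excludes nothing.

Then skin all three completely, especially the head, neck and shoulders, and examine the flesh side for punctures with haemorrhage, which indicates injury in life. Radiograph first if you can, for shot and fractures. Paired punctures with crushing suggest a mammal, and you can compare their spacing with fox skulls. Deep, widely spaced punctures, plucked fur and cleanly picked bones suggest a raptor, though the last two may only reflect feeding. Swab any newly found wounds with clean instruments, and request bird as well as mammal assays, including on the original extracts.

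Check marrow fat for starvation, and save any liver remnants for rodenticide testing, which is particularly relevant in polecats. The collar records may show when they died and whether activity declined beforehand. If poisoning or illegal trapping looks possible, stop and report it.

If these checks reveal nothing, record them as cause undetermined, with fox contact or feeding. Reaching future carcasses within a day will help more than extra testing.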